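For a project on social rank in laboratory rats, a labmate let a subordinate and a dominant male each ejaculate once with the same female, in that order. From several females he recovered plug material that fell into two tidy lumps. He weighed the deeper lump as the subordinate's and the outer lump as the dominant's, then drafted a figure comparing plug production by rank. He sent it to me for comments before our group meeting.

Tidy lumps do not establish ownership. In bank voles, the deeper piece can hold both males' material and the outer piece only part of the second male's. Here, that would shortchange the dominant rats. The evidence is thin and may not carry over to rats, which isotope labelling of one male could check.

Mark both masses as missing in these cases and say how many there were. Redraw the figure using single matings after at least a week's rest, or seminal vesicle masses once shown to predict single-male plug mass in these rats.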